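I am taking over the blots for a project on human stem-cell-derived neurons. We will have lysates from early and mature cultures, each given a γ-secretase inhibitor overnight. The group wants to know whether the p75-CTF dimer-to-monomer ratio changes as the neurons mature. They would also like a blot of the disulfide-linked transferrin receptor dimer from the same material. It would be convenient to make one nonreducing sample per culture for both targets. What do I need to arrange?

What stands out is that one of my two targets is p75-CTF, so a shared tube may not serve. In cell lysates, this fragment can give a broad smear and a feeble monomer band when reductant is absent. I could misread that as neurons having little monomer. With 1% β-mercaptoethanol in the sample buffer, the smear appears to clear and Cys257-linked dimer is still seen.

I can't assume the same for transferrin receptor, whose disulfides may break at that concentration. Its samples will stay reductant-free, which means dividing each lysate before adding any sample buffer.

First I will blot a small amount for p75-CTF without reductant. Distinct bands in a clean lane would mean that nothing needs changing.

If it smears, I will try 1%. Our neurons' expression level and our buffer might affect whether it helps, so the direct comparison is the step that matters most. I will choose one lysate with dimer in it and measure out two equal aliquots. One gets no β-mercaptoethanol, and the other gets 1% after everything is mixed. Both go into the same heat block for the same time, then onto one gel with several lanes between them to allow for reductant diffusion. If I want a reduced reference, I will use 5% and load it at the far edge.

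On that blot I will inspect the dimer near 50 kDa as closely as the background. A prettier lane is insufficient by itself. I need the smear to decrease and the dimer to be no fainter than in its untreated partner.

Provided both hold, every early and mature p75-CTF sample will get the same 1% preparation, and ratios from the reductant-free pilot will stay out of the comparison. I will hand the group a relative change with maturation, labeled with the final reductant concentration.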